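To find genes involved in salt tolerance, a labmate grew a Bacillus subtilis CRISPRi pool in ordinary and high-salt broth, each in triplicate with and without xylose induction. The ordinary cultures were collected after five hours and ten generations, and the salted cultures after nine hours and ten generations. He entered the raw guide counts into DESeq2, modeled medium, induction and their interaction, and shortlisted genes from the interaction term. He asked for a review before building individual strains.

Counts like these arise from competition. Each time the pool doubles, a strain slowed by its knockdown loses a little more of its share, so its final log2 fold change reflects both its defect and the number of generations elapsed. That loss need not accumulate proportionally, since guides can reach a count floor or be sustained by escapers. When one condition runs for more generations than another, dividing by generations can therefore produce false differences, and aligning estimated strain doublings with cyclic LOESS may be warranted.

Here both media were sampled at ten generations. The salted cultures simply took longer to get there. There is no difference in screen length to correct, and his model is appropriate. Forcing the two sets into alignment could even remove a real, broad effect of salt.

He can finish along the usual lines.

1. Exclude guides that are poorly represented in the uninduced cultures, and check that replicates resemble one another.
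2. Keep the raw integer counts for all twelve samples as input, allowing DESeq2 to estimate its size factors.
3. Fit ~ medium * induction, with ordinary broth and no xylose as the reference levels. The interaction then measures how much the knockdown's log2 fold change differs in salt.
4. Test that coefficient against a meaningful effect, such as lfcThreshold=1, and require adjusted P below 0.05. Negative values indicate knockdowns that cost more in salt.
5. Flag guides with almost no induced reads in either medium, because their relative costs cannot be resolved. Favor genes supported by several guides.
6. Build the leading strains and measure their growth rates in both broths, with and without xylose, since pooled scores describe performance relative to the rest of the library.

The analysis is approved as designed, and strain construction can begin once the shortlist passes these routine checks.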